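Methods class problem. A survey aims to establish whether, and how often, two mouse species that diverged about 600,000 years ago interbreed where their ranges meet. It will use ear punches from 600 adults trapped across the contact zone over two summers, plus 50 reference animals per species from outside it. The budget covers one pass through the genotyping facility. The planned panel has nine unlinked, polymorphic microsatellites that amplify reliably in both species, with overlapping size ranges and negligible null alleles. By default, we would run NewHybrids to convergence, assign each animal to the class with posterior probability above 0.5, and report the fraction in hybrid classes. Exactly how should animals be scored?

Before choosing a scoring rule, I need to know whether these markers can distinguish a hybrid from an unusual purebred. Hybrids may be rare: at 1%, I would have six among 600 animals. Misclassifying just 1% of purebreds would produce another six, or suggest interbreeding where there is none.

Reliable amplification and negligible null alleles dispose of the main technical worries, but say nothing about ancestry information. The split represents roughly a million mouse generations. Assuming a mutation rate around one in ten thousand, that is about a hundred repeat changes per locus along each lineage, ample for alleles to converge in length. The old split therefore doesn't guarantee diagnostic loci. Overlapping ranges could still conceal useful frequency differences, but I would learn that only after spending my single pass.

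Even with nine perfectly diagnostic loci, a second-generation backcross shows no foreign allele with probability 0.75 to the ninth power, about 8%, rising to 30% in the next generation. Shared alleles make this worse and also let purebreds resemble backcrosses. Convergence in NewHybrids adds no information, and a 0.5 cutoff accepts nearly even bets. Raising it would discard real hybrids. Nor can the references rescue me, since zero errors among 100 animals still permits an error rate near 3%.

The risk is that classification error is as large as the hybrid fraction itself, so I would replace the panel before genotyping. I would spend the pass on roughly 100 to 200 widely spaced SNPs chosen for fixed species differences, assuming existing sequence data allow their selection, and retain those that prove diagnostic in the references.

I would then score each animal by ancestry proportion and interspecific heterozygosity, with intervals. Purebreds have ancestry near 0 or 1 and heterozygosity near zero. F1s have ancestry 0.5 and heterozygosity near 1. F2s have both near 0.5, while first backcrosses have ancestry near 0.25 or 0.75 and heterozygosity near 0.5. Other clearly admixed animals count as later-generation hybrids, and I would report the F1 fraction separately as the closest measure of current interbreeding.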